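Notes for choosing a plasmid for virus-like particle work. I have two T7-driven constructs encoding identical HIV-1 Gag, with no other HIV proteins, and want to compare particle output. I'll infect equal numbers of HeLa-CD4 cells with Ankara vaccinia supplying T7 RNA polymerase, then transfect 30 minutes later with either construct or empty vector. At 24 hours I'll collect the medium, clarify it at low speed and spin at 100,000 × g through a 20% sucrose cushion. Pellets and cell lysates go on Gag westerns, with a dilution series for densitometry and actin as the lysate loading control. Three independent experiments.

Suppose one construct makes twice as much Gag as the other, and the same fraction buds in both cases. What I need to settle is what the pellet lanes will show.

The pellet lanes should show a band at about 55 kDa that is roughly twice as strong for the better-expressing construct, with none for empty vector. The lysates should show the same twofold difference relative to actin, so the pellet-to-lysate ratio will be equal.

Gag alone is enough to assemble and bud, and without viral protease it stays as uncleaved Pr55, so I don't expect p24. Twice the Gag with the same fraction budding gives twice the particle output, which the dilution series should resolve.

Could unenveloped Gag from vaccinia-damaged cells be padding the pellets? Clarification removes large debris and soluble Gag stays above the cushion, though some aggregates could get through. To distort the ranking, they would have to make up much of the signal and differ disproportionately between constructs. With identical protein, cells and infection, any leakage should roughly track expression and leave the ratio about where it was. I'll take the higher-expressing plasmid forward, expecting about double the yield.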